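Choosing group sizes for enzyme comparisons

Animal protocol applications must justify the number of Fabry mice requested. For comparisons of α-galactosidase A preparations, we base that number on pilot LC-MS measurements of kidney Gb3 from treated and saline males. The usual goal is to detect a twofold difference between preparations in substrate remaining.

Base the power calculation on non-hydroxylated Gb3.

1. Divide pilot measurements into species with zero, one or two extra hydroxyls, because enzyme appreciably lowers only the first class.
2. Use the standard deviation of that class's natural-log sums and an effect of ln 2. Totals include an unmoving pool, so they would show far less than the twofold difference you planned for.
3. Plan to report both hydroxylated classes separately, since they remain stored.
4. Confirm that they stayed near saline in the pilot, because supporting evidence is sparse.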